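Myosin-19, a motor protein, has three sites for small partner proteins, and calmodulin appears to fill two. Nevertheless, capturing the motor on beads and rinsing it can yield only the third, tightly bound partner. Calmodulin probably lets go quickly enough to disappear with the rinses.

On a larger scale, a whole fish retina stained for a visual pigment's RNA can show fewer cone cells than a retina that was simply fixed. The demanding staining procedure probably dislodges some of these exposed cells, leaving gaps that resemble natural variation.

Each inventory seems to record what endured the method, and so understates what was there.

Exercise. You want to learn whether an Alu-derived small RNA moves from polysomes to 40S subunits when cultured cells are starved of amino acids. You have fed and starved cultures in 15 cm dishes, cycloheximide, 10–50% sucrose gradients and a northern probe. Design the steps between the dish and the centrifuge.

Solution. Any partnership scored here must persist through extraction and a spin, during which rapidly exchanging components drift away while stable cores remain. The ribosome corresponds to the motor, the RNA to calmodulin, and the gradient to the rinses. Unprotected RNA could look free in both cultures, hiding any movement. Cones can be counted by shape in an unstained retina, but this question requires the separation, so stabilise the sample first.

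How strongly cannot be deduced from the analogies. Limited experience puts it near 2% formaldehyde, far above usual polysome practice. After cycloheximide, fix for 10 minutes at room temperature, quench with 100 mM glycine and wash cold. Add lysis buffer and sonicate on ice in five 10-second bursts, which fixed polysomes endure.

Pilot 0, 0.5, 1, 2% and one higher concentration. Judge by the proportion of target at 40S and heavier, allowing peaks to broaden, and increase fixation until that proportion levels off or further increases spoil lysis.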